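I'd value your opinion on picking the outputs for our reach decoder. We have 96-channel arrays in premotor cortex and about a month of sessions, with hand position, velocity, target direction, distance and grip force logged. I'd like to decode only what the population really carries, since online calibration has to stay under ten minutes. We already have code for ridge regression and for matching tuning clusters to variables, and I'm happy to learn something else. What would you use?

I'd start with hand velocity, integrate it for position, and use your ridge code to decide what else earns a place.

- Use 20 to 50 ms bins with about 200 ms of history, training on under ten minutes of data and testing on later trials.
- Keep outputs that beat trial-shuffled controls across sessions and remain decodable after regressing out the other variables.
- Test target direction separately before movement onset, where premotor cortex is often strong.

I'd skip cluster matching, because mixed tuning and correlated reach variables can make it miss decodable signals. Their clusters can merge, so the best-scoring match may give you too few outputs. If online control is jittery, try a velocity Kalman filter. Starting from the previous day's weights should also shorten calibration.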